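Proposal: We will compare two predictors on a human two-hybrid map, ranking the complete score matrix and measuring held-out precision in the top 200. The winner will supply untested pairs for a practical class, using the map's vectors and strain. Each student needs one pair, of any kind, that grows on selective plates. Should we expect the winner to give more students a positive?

Review: Yes, within sampling error, though I hesitated over a ranking that pools easy and hard cases. Such a score rewards whichever method picks more easy ones, and misleads when it is read as skill at the hard ones.

Here the easy cases are proteins paired with themselves, which test positive far more often than other pairs. A predictor that favours them can win on held-out data and at the bench while finding almost no new partners.

That may well happen, but the applicants make no claim about partners. A homodimer grows on the plate and serves a student as well as anything else. Pooled precision therefore counts the kind of success they need, though it is only a guide to yield at the bench. They should rank the whole matrix and take the winner's list as proposed.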